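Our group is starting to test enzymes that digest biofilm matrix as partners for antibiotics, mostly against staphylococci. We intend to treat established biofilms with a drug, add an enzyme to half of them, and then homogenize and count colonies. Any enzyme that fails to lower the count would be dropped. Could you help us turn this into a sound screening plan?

Your counts will come from fragments of biofilm, each producing one colony whether it carries one survivor or fifty. Routine homogenization often leaves staphylococcal clusters intact. An enzyme that loosens them raises colonies per survivor, so your rule could discard a useful candidate.

Give every candidate four arms: vehicle, enzyme, drug and both. Include bacteria shed into the medium and washes. On the log10 scale, subtract the enzyme's effect without drug from its effect with drug, and attach a confidence interval. A negative result suggests improved killing, assuming similar dispersal in both settings. Image several depths to confirm matrix digestion.

Above all, compare clumping in the suspensions you plate. Where it differs, remove the antibiotic and give half of each sample, in every arm, a short digestion or gentle sonication. Aim for plateauing counts and matching particle sizes, with no loss from a dispersed control culture. Pilot these adjustments first, since direct evidence for them is thin.

Reject a candidate for lack of killing only when it shows no advantage at comparable dispersion. Otherwise, mark a tie as unresolved.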